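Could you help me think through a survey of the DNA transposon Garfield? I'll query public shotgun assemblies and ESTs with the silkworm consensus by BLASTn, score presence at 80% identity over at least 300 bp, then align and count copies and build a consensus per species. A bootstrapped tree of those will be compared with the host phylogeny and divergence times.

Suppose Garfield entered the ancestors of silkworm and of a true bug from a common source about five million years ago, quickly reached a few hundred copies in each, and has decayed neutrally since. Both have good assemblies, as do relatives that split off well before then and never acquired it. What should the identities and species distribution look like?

The first thing to size up is whether decay could hide the copies. At roughly 3 × 10⁻⁹ substitutions per site per generation and one to five generations a year, five million years gives about 1.5–8% divergence from the founder. Your cutoff allows 20%. Deletions will fragment some copies, but among hundreds, plenty should retain 300 bp. ESTs may miss silent copies, so judge absence from the assemblies.

It also matters what each comparison measures. After a quick burst, copies mutate independently, so their changes largely cancel in a consensus, which reconstructs the founder. Your query therefore differs from a bug copy by only one lineage's decay, while two individual copies differ by two lineages' worth. Different generation times will not cancel in copy divergence, so one species may look older despite simultaneous invasion, but both consensuses should still recover nearly the same sequence.

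You should see up to a few hundred copies, some fragmentary, in both silkworm and bug, and none in their earlier-diverging relatives. As rough figures, copies should be 92–98% identical to either consensus and 85–97% identical to one another, while the two consensuses should be about 99% identical or better if the source elements were alike. They will be separated by almost no branch length, although the hosts split over 300 million years ago. That similarity and the patchy distribution are the expected signature of horizontal transfer. Date the invasions from copy-to-consensus divergence, since the distance between consensuses does not record the time since entry.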